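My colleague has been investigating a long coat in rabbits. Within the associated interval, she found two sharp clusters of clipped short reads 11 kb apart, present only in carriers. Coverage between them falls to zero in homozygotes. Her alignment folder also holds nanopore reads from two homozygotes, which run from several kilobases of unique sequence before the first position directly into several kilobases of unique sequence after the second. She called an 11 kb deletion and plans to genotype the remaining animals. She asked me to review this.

Her call is sound, and she should proceed.

Clipped clusters can mislead when short reads are the only evidence of location. Reads from DNA that is absent from the reference may collect on a matching repeat at an undisturbed site, giving a crisp signal that follows the trait. In that situation, each site needs to be sequenced across before anyone calls it a breakpoint.

Here the nanopore reads already cross the junction, with unique sequence anchoring both sides. They show that the two flanks are adjacent on single molecules, and they account for both clusters. The missing coverage agrees. Further long-range PCR and a rebuilt reference are unnecessary for locating this variant.

She can take the coordinates from the junction alignments and score the other rabbits by depth and junction reads, expecting about half the normal depth in heterozygotes. She should then include that genotype as a covariate and see whether the association disappears. Showing that the deletion actually lengthens the coat will still require functional work.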